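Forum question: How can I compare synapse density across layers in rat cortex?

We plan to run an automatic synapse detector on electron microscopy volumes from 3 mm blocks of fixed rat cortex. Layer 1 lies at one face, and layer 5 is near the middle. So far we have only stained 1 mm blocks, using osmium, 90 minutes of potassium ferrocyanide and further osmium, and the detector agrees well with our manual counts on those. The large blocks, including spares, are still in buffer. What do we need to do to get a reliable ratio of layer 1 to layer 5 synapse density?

Best answer: Most people would multiply every staining time by nine, run the detector and divide the densities. That could create a false difference between layers. Ferrocyanide can leach osmium from the outside in, so a long bath may hide synapses in layer 1, while a short one may leave them indistinct in layer 5. Very prolonged exposure at room temperature can destroy the block. Settle this bath before counting anything.

If you find a protocol validated for your tissue and size, use all of it, including subsequent osmium. Otherwise, do the following with your spares.

1. Estimate the first osmium time from t₂ = t₁(x₂/x₁)², where t is time and x is depth. A 4 mm brain punch takes about 22 hours in buffered 2% OsO4 at room temperature, so allow roughly 12–13 hours. Cut one block open to verify penetration.
2. Place others in buffered 2.5% ferrocyanide at room temperature for a range of times, such as 1.5, 6, 12, 18 and 24 hours. Hold all later processing constant, including the further osmium.
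3. If you have X-ray access, secure a block in a sealed vial of the solution and image it about once a minute. Correct for illumination and bath background, and plot absorption by depth and time.
4. Follow its height too, since shrinking 2% in each dimension increases density about 6% with no extra metal.
5. Most importantly, inspect surface and centre by electron microscopy, because X-ray density cannot establish membrane contrast. Pallor at the rim or around vessels, or a crumbling face, suggests excess time. Weak central contrast suggests insufficient time. Adopt the shortest bath that shows synapses clearly in both layers.

There is no agreed cutoff. Damage is sometimes reported past about 12 hours, but 17–22 hours plus further osmium can work well at 2 mm. Once your staining is even, check the detector against manual counts in each layer, then calculate the ratio.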